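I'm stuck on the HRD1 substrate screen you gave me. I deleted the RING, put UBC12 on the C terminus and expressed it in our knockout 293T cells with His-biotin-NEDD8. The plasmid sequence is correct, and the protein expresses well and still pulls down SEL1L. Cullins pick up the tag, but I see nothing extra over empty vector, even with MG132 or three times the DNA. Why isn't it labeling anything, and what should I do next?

I suspect the construct design, for two reasons. First, a fusion that keeps a multipass membrane region can express well yet barely label, perhaps because UBC12 has poor access to substrates or its E1. Fuse UBC12 to HRD1's cytosolic tail after the RING, and to a shorter piece of that tail. Compare both with your current construct, keeping those that give extra conjugates and modify a known substrate with cytosolic lysines. Short fragments work for the related ligase gp78, but HRD1 lacks its ubiquitin-binding CUE domain, so they may not work here and could miss luminal or intramembrane substrates.

Second, HRD1 needs its RING activity to move luminal substrates into the cytosol, so a RING deletion in knockout cells leaves them across the membrane from your enzyme. Neither MG132 nor more DNA would help that.

While cloning, try the fusion in parental 293T cells, and in knockouts cotransfected with wild-type HRD1 at about 1:1. HRD1 oligomerizes, so mixed complexes may restore delivery. Add 10 µM MG132 for the last four hours, pull down under denaturing conditions, and blot for a known substrate such as NHK alpha-1 antitrypsin or CD147, which is more sensitive than looking for a smear.

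Check charging too, since endogenous UBC12 can account for the cullin labeling. Lyse some cells with 20 mM NEM and blot the fusion unboiled, with and without DTT. A DTT-sensitive upper band means it is charged. If that is missing, lengthen the linker and check that UBC12's N-terminal extension is included. If it charges but still won't label, move UBC12 to the RING's position, because HRD1's long tail may hold it too far from the channel.

If none of this works, switch to comparing knockout and rescued cells by whole-proteome and diGly analysis, then confirm candidates by cycloheximide chase.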